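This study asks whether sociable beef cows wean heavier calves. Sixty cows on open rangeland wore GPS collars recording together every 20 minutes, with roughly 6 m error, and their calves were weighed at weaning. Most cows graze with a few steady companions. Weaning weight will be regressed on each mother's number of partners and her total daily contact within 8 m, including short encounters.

Both predictors will be calculated from raw fixes and from one-minute movement-model predictions collapsed to 20-minute bins. Separate smoothing finds infrequent partners but can separate steady companions, even when one close minute suffices for a bin. A sociable cow could thus gain partners while her total contact falls, distorting the regression.

Before modelling weight, we will compare the two rates for each pair, distinguishing companions from other cows. If companions lose contacts, we will report regressions using both versions and treat any effect confined to one as unresolved.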